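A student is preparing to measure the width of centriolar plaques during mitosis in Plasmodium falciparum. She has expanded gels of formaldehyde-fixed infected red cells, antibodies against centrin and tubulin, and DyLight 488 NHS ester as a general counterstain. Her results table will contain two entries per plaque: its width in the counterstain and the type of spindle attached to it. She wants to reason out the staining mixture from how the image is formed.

Dilute the ester in plain PBS, as usual. The dye couples to amines, proteins supply those amines, and so a compact protein assembly gives a strong local signal. Plaques are such assemblies, which makes their widths directly measurable.

This contrast falls short when the target is a boundary. Including 3% bovine serum albumin with the dye then shifts the emphasis to cell and nuclear membranes, for unknown reasons, and subtracting those outlines from DAPI helps part adjacent nuclei. Her table requires no membranes or separated nuclei, so protein-density contrast supplies what she needs.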